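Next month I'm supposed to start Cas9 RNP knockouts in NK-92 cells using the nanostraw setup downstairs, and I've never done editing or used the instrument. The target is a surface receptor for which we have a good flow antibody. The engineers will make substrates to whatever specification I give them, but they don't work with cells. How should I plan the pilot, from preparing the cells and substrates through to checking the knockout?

Get delivery working with a fluorescent cargo first, then test guides. Book instrument training now, and confirm that your cells stain clearly for the receptor.

- Request alumina straws about 150 nm wide and 1 µm tall, at roughly 30 million per square centimetre, with SEM checks. Get around 30 devices that fit a swinging bucket. Have some made with alumina also coating the polymer floor between straws, which may help freshly spun cells seal. The benefit is uncertain for NK-92, so compare uptake on both.
- Use mycoplasma-free cells fed with IL-2 the previous day. Gently disperse clumps, wash away serum and spin on a monolayer, about 2,000 to 3,000 cells per square millimetre, at 200 g for 5 minutes.
- Order three chemically modified sgRNAs against early shared coding exons. Incubate each with NLS-tagged Cas9 at about 1.5:1 for 15 minutes, aiming for 2 to 5 µM RNP beneath the membrane, without bubbles.
- Start from the instrument's established program, or try 15, 25 and 35 V with 200 µs pulses at 40 Hz for 40 seconds, bottom electrode negative. Compare fluorescent RNP uptake and live recovery against unpulsed cells, since RNP sticks to surfaces.
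- Include untreated, non-targeting and validated B2M or CD45 guide controls. Return cells promptly to warm medium with IL-2.
- Run flow with a viability dye on days 4 and 7, and confirm indels by amplicon sequencing.

If only the positive control works, change guides. If it also fails after tuning, conventional nucleofection is an established fallback.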